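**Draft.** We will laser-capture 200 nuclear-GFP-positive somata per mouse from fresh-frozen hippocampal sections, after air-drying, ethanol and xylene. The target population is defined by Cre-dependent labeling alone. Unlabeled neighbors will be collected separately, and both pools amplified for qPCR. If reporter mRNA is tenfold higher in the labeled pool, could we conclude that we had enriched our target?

**Comments.** Choosing a less detailed marker before harsh processing sometimes means that a richer one has been prematurely written off, since tethered signals often endure. Multipass fusions such as ChR2-YFP still show dendrites after these steps. Even soluble tdTomato can show somata, given fresh embedding and sections frozen until rapid dehydration.

Nuclear labeling loses needed information when identity depends on shape. Your population is defined genetically, so a labeled nucleus identifies it, and that result would support enrichment, though not purity. Go ahead as drafted.

1. Capture labeled somata and neighbors separately.
2. Lyse each batch within about an hour.
3. Amplify, and compare reporter mRNA and the usual cell-type markers.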